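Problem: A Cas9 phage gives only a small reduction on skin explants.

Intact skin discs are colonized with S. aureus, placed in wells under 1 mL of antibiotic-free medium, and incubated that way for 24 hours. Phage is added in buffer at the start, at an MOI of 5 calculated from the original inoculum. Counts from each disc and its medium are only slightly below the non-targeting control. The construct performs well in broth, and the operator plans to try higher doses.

Go ahead with the dose series, and keep adding the phage in buffer. The vehicle becomes a concern when a small drop sits on skin exposed to air. It then dries in some 15 minutes, probably preventing the bacteria from expressing Cas9, and a hydrogel is used to hold water there. These discs lie under medium for the whole incubation, so drying cannot explain the weak effect and gel is unnecessary.

Re-titer the stock, and count bacteria from spare wells at the moment of treatment. Growth since inoculation may have made the true MOI lower than intended. Calculate particles per well as the desired MOI multiplied by that count, then test a range such as 5, 50 and 500. Match every level with non-targeting phage, and include wells given buffer alone.

Harvest disc and medium together as before. At each dose, killing is the control phage's mean log₁₀ CFU less the targeting phage's. If it remains weak across the range, check whether the phage stays active and adsorbs in this medium before redesigning the guide.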